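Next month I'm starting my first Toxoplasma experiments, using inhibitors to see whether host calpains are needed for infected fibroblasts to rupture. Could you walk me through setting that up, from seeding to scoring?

The key is to add inhibitors late, so effects on invasion or replication don't masquerade as blocked rupture. Grow human foreskin fibroblasts to confluence in a 96-well imaging plate. Infect with freshly released tachyzoites, ideally fluorescent RH, at about one per five cells, and wash after two hours. Run a pilot to time egress, usually around 40 to 48 hours for RH.

At about 30 hours, add calpeptin or MDL-28170 at 10, 25 and 50 µM, with PD150606 at 50 µM as a mechanistically different inhibitor. Use triplicate wells, matched DMSO at 0.25% or less, and uninfected drug controls. Confirm inhibition in parallel, for example by blotting for ionophore-induced spectrin cleavage.

Image with propidium iodide every 20 to 30 minutes until about 56 hours. Score at least 100 vacuoles per condition, blinded, for time to rupture, across three independent infections. Check vacuole size too, since blocked egress leaves large, packed vacuoles and poisoned parasites leave small ones. For a quicker companion assay, trigger egress in pretreated wells with 1 to 2 µM A23187 and fix after five minutes, although this may bypass natural requirements.

These drugs can hit other proteases, including the parasite's, so confirm any delay by knocking down host CAPNS1, which calpains 1 and 2 both need.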